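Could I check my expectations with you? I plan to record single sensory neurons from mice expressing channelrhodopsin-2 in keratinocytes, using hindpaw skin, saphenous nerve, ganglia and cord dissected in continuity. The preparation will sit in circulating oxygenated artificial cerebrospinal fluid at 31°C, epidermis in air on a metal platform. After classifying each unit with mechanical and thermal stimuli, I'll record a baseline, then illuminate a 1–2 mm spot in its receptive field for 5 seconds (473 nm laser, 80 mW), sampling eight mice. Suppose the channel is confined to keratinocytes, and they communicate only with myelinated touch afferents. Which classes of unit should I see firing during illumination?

On your assumptions, light depolarises keratinocytes, which then excite only myelinated touch afferents. The neurons have no channel of their own, so any other class would need a separate stimulus.

Could the laser supply one by heating the skin? You are delivering roughly 25–100 mW per square millimetre, which deserves a quick estimate. Heat nociceptors generally need about 40°C or more, so the skin would have to warm by around 10°C. Thin, lightly pigmented, largely bloodless skin scatters or transmits most blue light. If it absorbs roughly 5–10%, that is 4–8 mW, draining into wet tissue, metal and circulating fluid. I'd estimate a rise of a few degrees, leaving the spot in the mid-30s, short of those thresholds. So I wouldn't expect heating to recruit nociceptors.

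That leaves the keratinocyte route. Because it is indirect, expect longer and more variable latencies than with direct optical activation of an axon, and don't expect every touch unit to reach threshold.

You should see firing above baseline in myelinated low-threshold mechanoreceptors: slowly and rapidly adapting Aβ units, and Aδ D-hair units to the extent that keratinocytes signal to them. Myelinated nociceptors and C fibres, including the heat-sensitive and polymodal ones, should stay at baseline.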